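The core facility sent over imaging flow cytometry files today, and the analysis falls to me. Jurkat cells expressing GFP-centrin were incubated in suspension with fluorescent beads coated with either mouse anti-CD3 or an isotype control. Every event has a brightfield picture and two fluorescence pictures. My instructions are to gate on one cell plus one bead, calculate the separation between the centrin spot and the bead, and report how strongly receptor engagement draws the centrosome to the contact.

That gate will also accept a cell with a bead inside it. Jurkat cells can take up anti-CD3 beads efficiently, and one view per event cannot reliably separate enclosed beads from overlapping ones. A small separation might then involve no synapse. Collecting more events won't remove that bias, and the isotype beads may simply be taken up less.

For the polarization answer, I want a planar stimulus and a confocal microscope. That means chilling cells with 1 µg/ml mouse anti-CD3 for 20 minutes, settling them on anti-mouse IgG-coated glass for 15 minutes at 37°C, fixing, and adding phalloidin. In stacks spaced at 0.2 µm, I'll assess all cells in random fields, 70 or more per group, for a centrosome both central and touching down in xz and yz.

I can't assume an uptake rate, since the evidence is only qualitative. Fluorescent anti-mouse IgG on fresh, fixed, unpermeabilized conjugates will tell me, because enclosed beads stay unstained. Until then, these files show proximity that uptake could explain. Primary cells would need the same stain, an external-only gate, and glass if many beads were inside.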